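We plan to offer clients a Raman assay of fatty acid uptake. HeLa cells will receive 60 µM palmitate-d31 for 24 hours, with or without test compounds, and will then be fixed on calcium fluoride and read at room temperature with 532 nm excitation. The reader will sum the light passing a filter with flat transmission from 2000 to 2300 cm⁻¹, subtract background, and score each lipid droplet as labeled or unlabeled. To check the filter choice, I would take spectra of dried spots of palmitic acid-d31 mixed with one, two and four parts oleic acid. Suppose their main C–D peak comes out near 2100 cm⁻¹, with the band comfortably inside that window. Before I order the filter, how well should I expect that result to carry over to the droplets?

What has to carry over from the spots? Only the position of the band within the window. The reader sums everything from 2000 to 2300 cm⁻¹ and makes a yes-or-no call, so I care little about peak shape or small shifts.

Could the physical state mislead me? Dried spots may contain crystalline palmitic acid even when mixed with oleic acid, whereas droplets hold the label mainly as triglyceride, with different chain packing. Disorder broadens the C–D stretches and changes their relative heights, which would matter for a narrow filter or a peak ratio. But it moves them by only a few to roughly ten wavenumbers. A peak at 2100 has 2100 − 2000 = 100 cm⁻¹ of room below it, and the companion stretches near 2200 have about 2300 − 2200 = 100 cm⁻¹ above them.

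Could 24 hours of metabolism move the signal out? Esterification and elongation leave the deuterated chain largely intact. Desaturation adds vinyl C–D stretches near 2250 cm⁻¹, still within the window. Oxidation and dilution with unlabeled lipid reduce the amount of signal without relocating it.

Would the cells add something that the spots lack? Native lipids and proteins have essentially no strong Raman bands here, and neither does calcium fluoride. Water and fluorescence at 532 nm contribute broad backgrounds, which your subtraction is there to handle. A test compound bearing a nitrile or alkyne could contribute, but it would have to accumulate heavily to rival a stored fatty acid carrying 31 C–D bonds per chain.

Will there be enough label? I would not use the spots to predict absolute brightness, but a day at 60 µM should label droplets substantially in uninhibited cells, and droplets concentrate those chains in the focal volume.

I therefore expect the result to carry over very well, with the main droplet peak near 2100 cm⁻¹ and essentially the whole band transmitted. I am highly confident of that and would order the filter.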